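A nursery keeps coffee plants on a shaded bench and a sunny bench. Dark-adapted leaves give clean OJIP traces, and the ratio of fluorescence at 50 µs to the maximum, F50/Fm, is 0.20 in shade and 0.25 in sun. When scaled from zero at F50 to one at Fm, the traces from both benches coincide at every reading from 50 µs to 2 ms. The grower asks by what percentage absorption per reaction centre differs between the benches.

**1. Most people would begin by comparing standard ABS/RC values. How are these obtained?**

Use ABS/RC = M0/(VJ × φ). Here M0 = 4(F300 − F50)/(Fm − F50), VJ = (FJ − F50)/(Fm − F50) and φ = 1 − F50/Fm. F300 is read at 300 µs and FJ at 2 ms.

**2. When does that comparison mislead, and does it here?**

It misleads when growth light changes how readily photosystem II units share excitation. Sharing bends the early rise, and allowing for it multiplies each flux by 1 + C, where C is the trace's curvature constant. Unequal factors can produce or invert a difference. However, C is calculated entirely from the scaled readings between 50 µs and 2 ms, which coincide for these benches. Both therefore have the same factor, and it cancels from their ratio. The standard comparison is sound.

**3. What should the grower be told?**

Since M0 and VJ match, only φ differs. It is 0.80 in shade and 0.75 in sun, making the sun-to-shade ratio 0.80/0.75. Estimated absorption per reaction centre is about 7% higher on the sunny bench.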